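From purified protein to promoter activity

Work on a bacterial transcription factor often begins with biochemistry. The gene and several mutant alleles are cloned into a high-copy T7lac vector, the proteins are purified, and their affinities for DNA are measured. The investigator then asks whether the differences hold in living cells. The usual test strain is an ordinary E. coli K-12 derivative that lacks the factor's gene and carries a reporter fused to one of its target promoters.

Titrate the purification plasmid in the test strain before building anything new. Even without T7 RNA polymerase, such plasmids can yield more than the native amount of a scarce protein, and IPTG can adjust that yield. Assuming otherwise may waste a week on subcloning.

Grow transformants in 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and harvest at one density, such as OD600 0.6. Immunoblot every allele beside a wild-type strain, using an antibody against the factor and normalizing to total protein. Assign each allele the concentration that equalizes abundance, and compare only those that can be matched. Measure the reporter with empty-vector controls at all concentrations used, remembering that uninduced cells may contain the factor. For β-galactosidase assays, the native lacZ must be inactive.

The evidence for this practice is slim, so the pilot blot governs each new case. An absent or unchanging band calls for a host-recognized promoter. Experiments requiring no expression, or no more than native expression, call for a tightly regulated low-copy or chromosomal construct.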